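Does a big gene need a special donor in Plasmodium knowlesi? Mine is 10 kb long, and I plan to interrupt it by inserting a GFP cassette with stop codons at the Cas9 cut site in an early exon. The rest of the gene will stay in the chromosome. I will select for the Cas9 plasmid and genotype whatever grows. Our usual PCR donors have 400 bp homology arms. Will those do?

The share of surviving P. knowlesi parasites that are edited depends on how far the homology arms lie from the cut, and it falls gradually as that gap stretches to kilobases. The length of the gene matters only if your design makes it open such a gap.

That would happen if you were removing all 10 kb with one central guide. Each arm would then be 5 kb from the break, where 400 bp arms give a low and erratic yield. You would use 800 bp arms to regain much of the loss, and expect to clone from a mixed culture.

You, however, are inserting at the cut and leaving the surrounding sequence in place. Your arms adjoin the break, just as they would in a 1 kb gene, and 400 bp works well there. Longer arms would bring the culture back sooner but add little to the edited fraction.

Take the 400 bp on either side of the cut, make sure the insertion disrupts the guide's target, and transfect and genotype as you normally do.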